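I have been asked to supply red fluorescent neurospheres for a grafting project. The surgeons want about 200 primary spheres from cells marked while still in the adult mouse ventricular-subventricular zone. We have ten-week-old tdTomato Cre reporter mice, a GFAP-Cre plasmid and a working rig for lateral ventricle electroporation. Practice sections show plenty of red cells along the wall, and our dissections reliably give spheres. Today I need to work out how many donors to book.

My first instinct is to multiply sphere yield by transfection efficiency, but that assumes the plasmid reaches sphere founders. From the ventricle it mostly enters cells in the ependymal layer, even with a GFAP promoter. I should expect normal cultures with essentially no red spheres, even if I wait eight weeks. A few red neuroblasts would not change that forecast.

So my donors should be GFAP-CreERT2 reporter mice given tamoxifen. Deeper astrocytes will also recombine, which is acceptable for grafting. If the surgeons can drop the requirement for marking in vivo, I can simply transfect cultured sphere cells.

I will pilot three donors, fix a minimum sphere diameter beforehand and passage some positives. Since the evidence against electroporation is limited, I can run three electroporated mice alongside, checking delivery in sections from littermates. Their red clusters will probably stall at 5-10 cells and must be counted separately.

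The booking is then 200 divided by (p × spheres per mouse), where p is the red fraction of full-sized spheres. A route that gives none gets no more mice.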